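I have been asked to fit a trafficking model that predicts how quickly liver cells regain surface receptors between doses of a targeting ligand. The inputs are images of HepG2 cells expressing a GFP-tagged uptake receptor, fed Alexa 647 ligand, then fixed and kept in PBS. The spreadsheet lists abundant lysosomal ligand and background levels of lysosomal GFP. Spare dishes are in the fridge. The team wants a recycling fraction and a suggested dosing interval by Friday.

The obvious first move is to set lysosomal receptor delivery to zero and fit the rest as recycling. But that zero may be optical, and trusting it could make me recommend redosing too soon. Lysosomal acid dims GFP more than tenfold while the ligand dye stays bright. I cannot count on fixation and PBS storage to restore the signal.

Before fitting, I need half the spare dishes treated with 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. I will image both halves in neutral buffer at identical settings and compare background-subtracted GFP within lysosomes marked by fixable dextran. If the spares lack dextran, or untransfected and ligand-free controls, we need fresh dishes.

If green signal emerges, my model needs a lysosomal delivery route. Support for this unmasking is only qualitative, its mechanism is unconfirmed, and digested GFP stays lost, so I cannot convert the gain directly into a degradation rate. I will request a 24-hour immunoblot series to constrain net loss. If nothing emerges, I want receptor antibody staining and protease inhibitors tried. Until then, the dosing interval stays provisional.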